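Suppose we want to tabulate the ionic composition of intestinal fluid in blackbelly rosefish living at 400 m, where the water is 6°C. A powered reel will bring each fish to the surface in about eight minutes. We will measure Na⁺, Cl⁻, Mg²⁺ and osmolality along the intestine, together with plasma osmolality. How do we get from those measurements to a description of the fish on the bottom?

A table made straight from deck dissections would put anterior Na⁺ at over three times its level in recovered fish and osmolality about 50% above, with higher Cl⁻ and lower Mg²⁺. Calling that the composition at depth assumes the ascent did nothing.

Write each reading as:

Deck value = value at depth + change during capture.

One measurement cannot fix two unknowns, so we need fish in which the second term has faded. Hold some at 6°C with daily water changes, planning for weeks, and sample successively until values stop drifting. Expect ordinary teleost ion levels, with gut and plasma both near 330 mOsm. This is the resting estimate, though it may or may not equal that of a fish feeding on the bottom. Retain deck samples for comparison.

The gap most likely reflects seawater entering during capture, but that remains a hypothesis. If seawater makes up a fraction f of the sample, simple mixing gives:

Na(deck) = f × Na(sea) + (1 − f) × Na(recovered).

Therefore:

f = [Na(deck) − Na(recovered)] / [Na(sea) − Na(recovered)].

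Any extra sodium yields a positive f, whatever its source. Nor does declining Na⁺ along the gut settle matters, since absorption could cause that too. We need an independent marker. Add a non-absorbed tracer to the seawater of recovered, equally fasted fish, then sample some resting and some just after a tow matching the ascent's eight minutes and warming.

If seawater enters, try calculating f and flagging deck fish whose anterior osmolality clearly exceeds plasma. Check both against the tracer first, as neither the flag nor the mixing assumption has been verified.

An ineffective tow leaves feeding, pressure and decompression open, so tabulate both groups with neither designated the wild baseline. If towing adds tracer, raises Na⁺ and lowers Mg²⁺, build the table from recovered fish and mark the deck values as affected by capture.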